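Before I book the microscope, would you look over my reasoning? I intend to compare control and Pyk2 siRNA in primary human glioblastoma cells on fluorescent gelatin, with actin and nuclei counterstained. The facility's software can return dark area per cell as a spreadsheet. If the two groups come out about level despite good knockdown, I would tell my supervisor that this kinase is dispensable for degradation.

Calling Pyk2 dispensable could overlook a real inhibition. In some primary human glioblastoma lines, its knockdown leads cells to rip the gelatin, and software counts those holes as digested.

Open both groups' original images and look for abrupt holes beside bright wrinkles. If you find them, trace the damage blind and score a few fields with and without it, keeping the threshold fixed and counting nuclei only where you measure. Track torn area and discarded cells, since you might lose your best responders. Show both results if they disagree. If ripping and digestion are indistinguishable, tell your supervisor that the knockdown cannot be scored.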